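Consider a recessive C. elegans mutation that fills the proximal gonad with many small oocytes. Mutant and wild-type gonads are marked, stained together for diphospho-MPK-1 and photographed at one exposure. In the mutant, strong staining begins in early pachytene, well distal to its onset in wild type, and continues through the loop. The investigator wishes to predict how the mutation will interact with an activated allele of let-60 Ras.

The expected interaction is enhancement. Increased staining is a poor guide when it is restricted to the loop and the oocytes are normal, as in rskn-1 mutants, which actually suppress activated Ras. Here, however, activation begins in early pachytene. That is the change held responsible for Ras-driven small oocytes, because it hastens meiotic progression, and the mutant has the matching morphology. The ordinary interpretation, that the gene restrains signaling, is therefore the right working model.

Proceed with the standard cross. Construct the double mutant, and raise it alongside wild type and both single mutants at 20 and 25 °C. In adults of equal age, count the oocytes and measure their size at matching positions in the gonad arm. Enhancement will appear as smaller, more crowded oocytes than either parent strain makes. With a temperature-sensitive Ras allele, it may be easiest to see at 20 °C, where the defect has more room to worsen. The same model predicts that a weak mpk-1 allele will relieve the new mutant's small oocytes.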